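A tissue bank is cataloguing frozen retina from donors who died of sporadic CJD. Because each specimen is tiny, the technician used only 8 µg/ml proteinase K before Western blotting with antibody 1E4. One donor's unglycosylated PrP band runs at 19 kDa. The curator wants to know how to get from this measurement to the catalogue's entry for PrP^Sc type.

Start from what makes a band visible:

Signal ≈ amount of fragment surviving digestion × antibody response to that fragment.

Equating 19 kDa with type 2 assumes that the strongest signal comes from the resistant core. Yet a shorter, fragile fragment favored by 1E4 could outshine that core until more enzyme destroyed it. This explanation is unproven, but it fits why type 1 brain, normally 21 kDa, can read 19 kDa at 5–10 µg/ml. Protease-sensitive abnormal PrP can do likewise. The entry must therefore be "undetermined."

It follows that persistence is the property to measure. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, alongside type 1, type 2 and non-CJD controls. Probe with 1E4 and 3F4. Read only where those controls give 21 kDa, 19 kDa and nothing, normally from 50 µg/ml upward.

A band replaced by 21 kDa supports type 1. One remaining at 19 kDa with both antibodies supports type 2. A vanishing band supports neither.

The evidence is sparse and comes from brain, so include non-CJD retina too.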